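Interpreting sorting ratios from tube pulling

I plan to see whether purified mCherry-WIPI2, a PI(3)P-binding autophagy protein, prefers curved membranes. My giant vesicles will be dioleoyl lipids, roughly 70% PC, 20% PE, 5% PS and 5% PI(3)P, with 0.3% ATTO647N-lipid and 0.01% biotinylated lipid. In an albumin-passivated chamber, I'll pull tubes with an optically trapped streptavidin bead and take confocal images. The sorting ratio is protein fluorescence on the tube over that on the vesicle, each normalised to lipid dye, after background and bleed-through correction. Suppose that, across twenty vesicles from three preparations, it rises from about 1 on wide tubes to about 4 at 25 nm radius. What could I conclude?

I first want to know whether anything runs out or lags. A tube 10 µm long and 25 nm in radius has about 1.6 µm² of membrane, against roughly 1,300 µm² for a vesicle of 10 µm radius. Even fourfold enrichment takes only about half a percent of the bound protein, so the vesicle remains a steady reference. With diffusion at roughly 1 µm² per second, the tube should equilibrate in a minute or two, helped by binding from solution. Imaging too early, or approaching saturation, would tend to reduce enrichment.

Next I wonder about the lipid denominator. To produce a ratio of 4 with no protein preference, the dye would have to be 75% depleted from the tube. But a lipid occupies only about 0.7 nm², and a bilayer some 4 nm thick is still fairly gently bent at this radius. The sorting energy per lipid is well below thermal energy, and this fluid dioleoyl mixture is far from demixing. I would expect changes of perhaps tens of percent at most. The same argument makes fourfold enrichment of PI(3)P on its own implausible.

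Optical effects could also differ between tube and vesicle, particularly polarisation acting on an oriented dye. However, that geometric bias should be similar for wide and narrow tubes, so it cannot readily explain the rise. The ratio near 1 on wide tubes is a useful internal check that it is small.

I would conclude that mCherry-WIPI2 prefers highly positively curved, PI(3)P-containing membrane, reaching about four times its density on the nearly flat vesicle at 25 nm radius. I would report the protein concentration and vesicle coverage, since the magnitude depends on them. The result supports curvature sensing by the purified protein, while leaving its structural mechanism and its role in cells open.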